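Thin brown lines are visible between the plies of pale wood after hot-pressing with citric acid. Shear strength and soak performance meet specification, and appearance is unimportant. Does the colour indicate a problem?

No. Thin brown lines are normal in wood bonded with citric acid, and with shear strength and soak performance both in specification, there is no reason to change the process.

At pressing temperature, the acid breaks down some of the hemicelluloses into sugars, which react further to form coloured products. This happens mainly where the acid is concentrated, so it appears as a line, and pale wood makes it conspicuous. The colour develops alongside the bonding reactions but is not a reliable measure of cure, so the soak test remains the better evidence.

Keep an offcut from a passing panel, stored away from light, as a reference. If a later batch is much darker and also weaker or crumbly beside the joint, check the platen temperature, pressing time and acid spread. Otherwise, carry on as you are.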